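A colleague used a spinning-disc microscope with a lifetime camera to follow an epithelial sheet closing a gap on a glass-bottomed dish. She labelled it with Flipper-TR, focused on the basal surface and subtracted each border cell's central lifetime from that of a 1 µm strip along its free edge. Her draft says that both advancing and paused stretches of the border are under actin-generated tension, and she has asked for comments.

That conclusion credits actin with a signal that a completely inactive edge would also give. Membrane stuck to glass reads about 0.25 ns lower than free membrane. A spinning disc, like a point scanner, includes upward-curving free membrane in its slice at the outline. Her strip lies entirely within the resulting 1–2 µm rim.

She should sort the border by velocity, with cutoffs of ±0.2 µm/min, and plot lifetime inward for at least 10 µm, avoiding cell junctions. She should then image similarly shaped border cells in 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and subtract their profile from the untreated one at each distance. If the shapes do not match, she should fit slopes without the outer 2 µm.

The evidence for protrusive tension is a roughly linear fall that continues past the rim and disappears on arrest. Paused stretches may show it if they ruffle, but a rim alone does not support her claim. Slowly moving cells may give only shallow slopes.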